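An ultraviolet assay for S-nitrosoglutathione is meant to show how much of this nitric oxide donor is left. As it decomposes, absorbance drops. With a thiol and sufficient selenite, though, new products push the reading back up, and a late measurement reports donor that has already gone.

Brain imaging has its own mistaken identity. Fluorescence recorded through a mouse's skull is supposed to track neuronal calcium, but running can raise it independently, perhaps by reducing the light-absorbing blood overhead. In each case, a changing part of the sample gets recorded under the target's name.

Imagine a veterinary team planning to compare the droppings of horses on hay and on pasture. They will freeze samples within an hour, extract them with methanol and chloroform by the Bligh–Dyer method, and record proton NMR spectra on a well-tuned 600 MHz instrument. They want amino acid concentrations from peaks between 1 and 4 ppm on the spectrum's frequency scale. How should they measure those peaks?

The team is seeking a few compounds among many unidentified ones. Whenever bystanders register in the same place as a target, the instrument adds them together. The area under an NMR peak is the counterpart of the absorbance reading, and leftover fecal material could contribute as the reaction products do. Like blood flow during running, it might also change with the treatment. Concentrations would read high, and pasture might be credited with a difference that it never made.

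In rats and chickens, fecal spectra can show broad, variable background at 1–5 ppm, and neither Bligh–Dyer extraction nor sharp peaks rules it out. Horses need checking. The team should overlay spectra at equal scale and compare aliquots from both diets passed through 3 kDa filters, prerinsed ten times. If background shows up, they should filter everything, or subtract from each point the lowest value nearby. A search distance of 175 Hz suits rat samples at 700 MHz, but they must tune theirs against the filtered aliquots and apply it to both groups before measuring areas.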